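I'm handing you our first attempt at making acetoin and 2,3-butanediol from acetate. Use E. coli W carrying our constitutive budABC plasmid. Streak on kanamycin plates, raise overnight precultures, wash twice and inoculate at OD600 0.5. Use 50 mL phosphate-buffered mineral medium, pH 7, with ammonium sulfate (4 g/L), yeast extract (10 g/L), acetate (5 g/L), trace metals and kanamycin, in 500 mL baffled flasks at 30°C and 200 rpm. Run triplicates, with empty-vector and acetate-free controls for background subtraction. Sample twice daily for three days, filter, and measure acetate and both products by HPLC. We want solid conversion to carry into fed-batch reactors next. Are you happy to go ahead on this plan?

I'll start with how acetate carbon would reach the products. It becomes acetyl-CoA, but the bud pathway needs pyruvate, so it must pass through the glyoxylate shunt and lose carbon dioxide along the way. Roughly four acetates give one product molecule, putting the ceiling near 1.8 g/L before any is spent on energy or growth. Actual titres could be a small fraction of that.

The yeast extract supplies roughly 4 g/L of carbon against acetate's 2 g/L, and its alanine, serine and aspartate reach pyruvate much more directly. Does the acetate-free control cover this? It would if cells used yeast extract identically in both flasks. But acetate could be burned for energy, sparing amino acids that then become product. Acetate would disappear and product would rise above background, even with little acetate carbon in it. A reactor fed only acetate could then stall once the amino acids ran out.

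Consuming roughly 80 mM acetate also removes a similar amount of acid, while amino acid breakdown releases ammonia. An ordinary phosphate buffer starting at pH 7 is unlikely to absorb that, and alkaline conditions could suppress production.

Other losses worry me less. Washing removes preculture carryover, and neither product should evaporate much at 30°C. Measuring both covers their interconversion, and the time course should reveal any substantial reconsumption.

The deciding question is whether this medium is likely to deliver the conversion you want to scale. If the extract supplies most of the pyruvate, even a perfect measurement could leave us with almost nothing made from acetate. That argues for removing it, though cells on acetate alone may grow and produce poorly.

Reasoning does not tell us what to put in its place. It has been found experimentally in this host, though on limited evidence, that a single starting dose of aspartate, with vitamins, supports production from acetate, while plausible alternatives such as glutamate and succinate do poorly. The reason is unknown, and the need varies with strain.

I would make two changes before starting. Replace the extract with about 0.9 g/L aspartate plus B vitamins, keeping acetate at 5 g/L, and check pH at each sampling, returning it to 7 as needed. Your acetate-free flasks, in the same new medium, will show whether it works: subtract their summed products, divide by acetate consumed, and base the fed-batch decision on that net yield.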